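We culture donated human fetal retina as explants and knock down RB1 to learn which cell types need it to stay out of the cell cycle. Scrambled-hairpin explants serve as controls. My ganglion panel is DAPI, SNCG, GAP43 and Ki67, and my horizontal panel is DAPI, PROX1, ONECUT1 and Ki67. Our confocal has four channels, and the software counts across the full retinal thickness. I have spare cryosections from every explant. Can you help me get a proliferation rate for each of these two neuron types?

Both of your panels spend two channels confirming a lineage and none ruling out cones. After RB1 loss, dividing human cone precursors can stain for SNCG and PROX1 and transcribe GAP43 and ONECUT1. They could pass both of your tests, making neurons seem to expand even while their share declines. Cone identity must be read in the very cell you count, which an adjacent section cannot provide.

First, replace GAP43 and ONECUT1 with a cone-lineage marker, keeping the other three channels. This change matters most.

Second, select that marker on your own tissue. Try RXRγ, but move to CRX or OTX2 if it labels ganglion cells in scrambled controls. Verify that it labels the proliferating cone precursors after knockdown.

Third, collect z-stacks and trace each SNCG signal to its own nucleus. Call lineage-positive, cone-negative cells candidate neurons, and call double positives cone-like. Record Ki67 for each class.

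Fourth, calculate contamination for each antibody and condition as double positives divided by all lineage-positive cells. If it is high, test RBPMS or LHX1. The rate you want is Ki67-positive candidates divided by all candidates. Give numbers per explant too, because cone growth dilutes percentages.

Fifth, have the software record depth. True ganglion cells are mostly basal, whereas the misleading cells gather in the apical photoreceptor layer. Treat position only as a warning.

Sixth, check any cycling candidates with a panel containing VSX2. Fetal retina contains dividing progenitors, which can express PROX1.

Finally, compare with single-cell RNA sequencing if tissue allows. Remove doublets, name clusters using many genes, and inspect the proliferating cone cluster for your staining markers if the methods conflict.

The overlap is known mainly from organoids, and the exclusion scheme has not been benchmarked. Your contamination values will show how much it matters in explants.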